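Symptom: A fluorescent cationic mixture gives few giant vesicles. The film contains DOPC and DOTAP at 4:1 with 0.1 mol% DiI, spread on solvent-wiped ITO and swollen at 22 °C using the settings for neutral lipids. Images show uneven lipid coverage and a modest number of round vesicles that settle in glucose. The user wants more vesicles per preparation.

Keep swelling at room temperature and apply the ordinary remedies for a charged, patchy film. Cooling to about 3 °C is needed when DOPE/DOTAP carries around 5 mol% aromatic dye, which promotes connections between bilayers at ambient temperature. This film is based on DOPC, with no DOPE and only a trace of label, so it is already both fluid and lamellar. Plasma-clean the slides, spread a thin, even layer, and dry it under vacuum. Then increase the AC amplitude gradually, judging each setting by the number and size of settled vesicles.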